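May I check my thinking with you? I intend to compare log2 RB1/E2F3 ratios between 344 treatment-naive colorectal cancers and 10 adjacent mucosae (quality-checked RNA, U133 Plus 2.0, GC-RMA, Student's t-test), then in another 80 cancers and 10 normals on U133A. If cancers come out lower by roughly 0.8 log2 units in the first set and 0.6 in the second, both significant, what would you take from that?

Let's write each measurement as log2 RB1 minus log2 E2F3 and see what cancels. Anything scaling a whole array drops out within the sample. The two probe sets have different affinities, but that fixed offset drops out when we subtract normals from cancers.

What might survive is nonlinearity, since GC-RMA background correction can stretch or compress changes near the detection floor. The platforms share probe designs, so replication would not eliminate that. But to manufacture our result, we need a tissue-dependent distortion of 1.5- to 1.7-fold in two separate sets. With good RNA, both transcripts above background and each set's cancers and normals processed together, that is unlikely. We might misjudge the size somewhat, but should get the direction right.

What else differs between the groups? Mucosa contains differentiated epithelium and lymphoid cells, while cancers contain more cycling cells and altered stroma. That could contribute appreciably, but it would still be a real difference in tissue RNA, so it limits our explanation without undoing the comparison.

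We can therefore take this as a replicated reduction in the RB1/E2F3 transcript ratio in colorectal cancer tissue, to about 57% and 66% of normal. The gap between 0.8 and 0.6 is unremarkable with ten normals per set. We should plot each gene separately, because higher E2F3 can lower the ratio without any fall in RB1, and the ratio alone does not establish loss of RB protein function.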